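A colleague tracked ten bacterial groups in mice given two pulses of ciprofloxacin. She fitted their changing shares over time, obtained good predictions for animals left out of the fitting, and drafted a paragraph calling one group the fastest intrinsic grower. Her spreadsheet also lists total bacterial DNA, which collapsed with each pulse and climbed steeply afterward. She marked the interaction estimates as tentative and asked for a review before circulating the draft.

Shares like these arise because sequencing reads are divided by each sample's read total, so a depleted gut and a full one can look identical. Her log-ratio Lotka-Volterra fit therefore treats load as constant through both pulses.

Her caution is understandable, since load multiplies the interaction term, but the growth claim needs it more. Under wide swings, relative and absolute growth estimates can be unrelated, while interactions stay broadly similar and antibiotic effects match best. The intercept may absorb the missing load effect, though that explanation is untested. Accurate predictions do not vindicate it.

She should first rescale the DNA totals to a mean of one and find their variance. Anything close to 1 or larger is grounds for withdrawing the fastest-grower paragraph. Because that threshold has little evidence behind it, she should also multiply smoothed shares by scaled totals and regress log-abundance changes per day on prior abundances and dosing. Both fits should use ridge. After subtracting the reference group's absolute coefficients, she can correlate growth, interactions and drug effects separately, retaining the classes that agree as hypotheses for experimental testing.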